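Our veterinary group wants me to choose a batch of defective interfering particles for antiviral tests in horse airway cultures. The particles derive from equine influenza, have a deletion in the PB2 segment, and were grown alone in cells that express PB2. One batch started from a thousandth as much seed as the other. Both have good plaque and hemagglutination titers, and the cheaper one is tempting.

Neither titer tells me whether the deleted segment is aboard, since the cells cover its job. Sparse seeding may have let particles without it expand, costing upward of tenfold in activity. That is untested for this construct, so I will check. Using RT-qPCR across the junction, I will express its copies relative to the average of segments 5 and 8. Then I will challenge treated PB2-free cells at multiplicity 0.01 and count the resulting plaques on PB2-free cells. Whichever batch suppresses better wins, with RNA and titer as corroboration.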